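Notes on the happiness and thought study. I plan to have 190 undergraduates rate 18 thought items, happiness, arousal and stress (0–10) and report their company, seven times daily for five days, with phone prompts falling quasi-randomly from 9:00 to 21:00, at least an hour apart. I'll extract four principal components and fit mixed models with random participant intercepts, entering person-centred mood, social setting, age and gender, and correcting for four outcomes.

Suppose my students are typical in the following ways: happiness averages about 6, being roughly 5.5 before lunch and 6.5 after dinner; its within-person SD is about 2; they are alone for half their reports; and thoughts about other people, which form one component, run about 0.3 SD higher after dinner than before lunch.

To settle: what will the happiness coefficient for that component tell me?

Your number starts as a thought that has to be caught by a prompt. Thoughts after 21:00 are left behind, as are those during missed prompts, perhaps especially in absorbing company. That narrows the moments you describe, but would distort the slope only if mood and thought were related quite differently in the missing ones. The ratings then become a component score, which keeps what the social items share and discards their individual detail. Person-centring removes stable differences in happiness, and the company term absorbs the tendency to be both happier and more socially minded with others, as far as your categories capture it.

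Time of day passes through all these steps, so the evening rise in both measures could be credited to happiness. Treating the day as three equal blocks, happiness shifts by −0.5, 0 and +0.5 points, and thought by −0.15, 0 and +0.15 SD. Their covariance is about 0.05. Dividing by the within-person happiness variance of 4 gives roughly 0.01 SD per happiness point, or a correlation of 0.02 to 0.03. It is small because the daily rhythm accounts for only about 4% of happiness variance, and adjusting for company may remove some of it. Producing a slope of 0.05 would take both daily swings being about twice as large. With around 5,000 completed reports, however, your standard error will be roughly 0.007, so the rhythm could tip a borderline result.

The coefficient will therefore tell you what you intend: how much more a student thinks about other people when one point happier than their own average, with company and the other mood ratings held constant. It is a concurrent association and leaves causal direction open. Daily timing should contribute only about 0.01 SD per point, so a slope of 0.05 or more would keep its meaning. If yours is only 0.01 to 0.02, add prompt time as a covariate before interpreting it.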